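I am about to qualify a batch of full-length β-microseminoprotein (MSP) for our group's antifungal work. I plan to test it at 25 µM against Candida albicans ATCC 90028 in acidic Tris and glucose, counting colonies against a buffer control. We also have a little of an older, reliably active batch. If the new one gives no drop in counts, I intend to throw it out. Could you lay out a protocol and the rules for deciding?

Add an EDTA pair before you throw anything out. Purified MSP can look inactive against this strain even at acidic pH with no added calcium, yet kill once EDTA is present. Calcium inhibits MSP, and omitting it does not make a sample metal-free. Whether a batch needs EDTA may vary with your water and storage practices.

1. Prepare 10 mM Tris with 5 mM glucose at pH 4. Keep the salt low, since that is where the rescue is known to work.

2. Dispense 4,000–10,000 cells per reaction from a single suspension, using replicate tubes and equal final volumes.

3. Set up the four essential conditions: buffer, 25 µM EDTA, 25 µM MSP, and 25 µM MSP with 25 µM EDTA. Include your older batch as a positive control if you can spare it.

4. Incubate for 4 hours at 37°C, plate equal volumes, and count the colonies once they have grown.

5. Compare MSP alone with buffer, and the combination with EDTA alone. Also compare EDTA alone with buffer. If the chelator kills by itself, lower its dose and repeat before judging the batch.

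6. To learn whether any recovered activity is calcium-sensitive, prepare two more combination reactions, one with 0.5 mM calcium chloride and one with 0.5 mM magnesium chloride. At pH 4, calcium abolishes killing by EDTA-activated MSP and magnesium does not. This check does not identify what originally inhibited the batch.

If MSP alone kills at the expected potency, accept it as it is. If neither MSP condition kills, confirm that the older batch works in the assay, then check the new batch's integrity or replace it. A wrong sequence or extensive cleavage calls for replacement, because EDTA repairs neither. If only the combination kills, keep the batch for work that tolerates a chelator, and report that it needs EDTA.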